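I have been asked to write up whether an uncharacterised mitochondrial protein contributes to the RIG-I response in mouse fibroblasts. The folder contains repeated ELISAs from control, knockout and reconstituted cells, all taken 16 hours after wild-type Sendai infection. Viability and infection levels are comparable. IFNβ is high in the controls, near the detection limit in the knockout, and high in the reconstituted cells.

Does it matter that only wild-type Sendai was used? It would if the knockout had looked normal, because that virus can hide a partial contribution. I would then need antagonist-deficient strains, unrelated stimuli and readouts for the other branches before dismissing the protein.

Here, though, interferon collapses without the protein and returns with it, so there is no negative result to doubt. I will plot the three lines, compare them across the independent repeats as usual, and report that these fibroblasts need the protein for a normal IFNβ response to Sendai.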